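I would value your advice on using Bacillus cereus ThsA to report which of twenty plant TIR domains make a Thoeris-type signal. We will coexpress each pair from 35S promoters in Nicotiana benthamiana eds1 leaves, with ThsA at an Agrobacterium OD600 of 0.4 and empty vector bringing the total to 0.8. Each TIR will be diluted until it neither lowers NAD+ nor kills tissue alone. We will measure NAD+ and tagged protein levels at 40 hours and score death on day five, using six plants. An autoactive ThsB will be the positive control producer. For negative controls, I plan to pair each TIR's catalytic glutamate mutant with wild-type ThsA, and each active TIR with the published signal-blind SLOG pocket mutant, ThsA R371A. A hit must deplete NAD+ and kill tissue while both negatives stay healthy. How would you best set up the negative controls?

Your two negatives do different jobs. The glutamate mutant with wild-type ThsA tests whether the response needs TIR catalysis, and would also reveal ThsA killing tissue without a signal. The active TIR with R371A tests whether the response needs the sensor's binding pocket. Direct damage by the TIRs is a small concern, because eds1 removes their usual death pathway and you are diluting each until it is harmless alone. Constant bacterial density and protein measurements cover unequal inoculum and failed expression.

But does being blind to the signal make R371A inactive in a leaf? Its SIR2 catalytic site is intact, and the SLOG domain regulates that site through the protein's conformation and assembly. A pocket substitution could prevent binding while also loosening the resting state. Even modest unregulated activity might drain NAD+ over several days of 35S expression. The published description does not exclude that in your conditions, and a normal protein band would not either.

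If that happened, R371A would damage tissue whichever TIR accompanied it. Because a hit requires both negatives to stay healthy, you would reject every true producer among the twenty. Your ThsB positive control would still work, and no treatment containing R371A without a producer would be there to identify the cause. I cannot say that this mutant will misbehave, and it may well be fine, but one untested property could invalidate the entire screen, while testing it takes about a week.

I would keep the glutamate mutants and qualify the sensor control first. Infiltrate R371A and wild-type ThsA at your planned density, each with empty vector and with autoactive ThsB, and use your usual NAD+ and death readouts. Keep R371A if only wild-type ThsA with ThsB responds. If the mutant itself lowers NAD+ or kills, replace it with a catalytically dead SIR2 mutant, accepting that this control demonstrates dependence on ThsA's enzyme activity without testing its binding pocket.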